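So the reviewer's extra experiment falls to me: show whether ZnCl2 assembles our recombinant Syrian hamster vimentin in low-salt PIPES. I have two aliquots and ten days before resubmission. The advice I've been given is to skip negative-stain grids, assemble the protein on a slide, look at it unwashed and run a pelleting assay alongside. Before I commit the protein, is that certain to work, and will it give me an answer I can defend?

For the question asked, yes, I can rely on it. This is the protein and buffer in which the behaviour is established. Zinc makes it associate reversibly and gives long, thick fibres on glass, while fixed grids show only a little heterogeneous material. Grids would tempt me into an unjustified "assembles poorly".

What I can't promise is that the same fibres exist in the tube. They might stick badly to grids or wash off, but glass, mixing or coverslip shear might instead pull irregular aggregates into fibres. That is why I need the spin, which detects association either way.

The first aliquot goes to slides. I'll put down 5 µL of 10 µM vimentin in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, then stir in 5 µL of 5 mM ZnCl2 with the tip, making 2.5 mM. I'll cover it, leave it for 15 minutes at room temperature and image by differential interference contrast with no washing.

The reviewer will want evidence that the fibres contain protein. For that I'll react 17 µM vimentin with a tenfold molar excess of FITC for 15 minutes, desalt, combine 1:4 with unlabelled protein and repeat the assembly for fluorescence imaging.

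For zinc, 1 mM Zinquin acid goes in ahead of the coverslip (excitation 351/364 nm, emission 450–520 nm). It sees free zinc as well as bound. On a companion slide I'll let fibres form, then add 2 mM TPEN before the dye, expecting the chelator to disorganize them and dim the signal.

The second aliquot gets 500 µM ZnCl2 for an hour, followed by 100,000 g for 30 minutes at 4 °C and a comparison of pellet and supernatant. Aggregates pellet too, and my images won't resolve packing, so my wording will be "associates in solution and forms fibres on glass". I'll book the light microscope and ultracentrifuge for Monday.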